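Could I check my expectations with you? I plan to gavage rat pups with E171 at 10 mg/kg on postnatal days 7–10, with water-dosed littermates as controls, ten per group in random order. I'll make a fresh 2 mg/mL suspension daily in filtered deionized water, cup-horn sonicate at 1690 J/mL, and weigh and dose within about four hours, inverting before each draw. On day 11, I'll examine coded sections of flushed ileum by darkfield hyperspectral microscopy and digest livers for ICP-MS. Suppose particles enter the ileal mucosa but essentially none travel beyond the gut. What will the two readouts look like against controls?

Titanium dioxide is practically insoluble, so it should survive the stomach and tissue processing, and it scatters strongly in darkfield. With no dissolved titanium to speak of, liver levels would rise only if particles got there.

I do wonder about clumping during those four hours, since later pups could get larger agglomerates. But deionized water has little salt to drive that, inversion keeps the mass dose even, and random order spreads any drift across the pups. Stomach acid and milk will also change the agglomeration far more than the wait will. At most I'd expect a little extra scatter in uptake, which wouldn't change the pattern.

So dosed ileum should show scattered bright particles or small clusters matching the E171 spectrum within the mucosa, probably patchy between sections, while controls show few or no matches. Liver titanium should be indistinguishable between the groups, with both at the low background set by diet, reagents and the instrument. You'd see a positive ileum and a liver that looks like the controls.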